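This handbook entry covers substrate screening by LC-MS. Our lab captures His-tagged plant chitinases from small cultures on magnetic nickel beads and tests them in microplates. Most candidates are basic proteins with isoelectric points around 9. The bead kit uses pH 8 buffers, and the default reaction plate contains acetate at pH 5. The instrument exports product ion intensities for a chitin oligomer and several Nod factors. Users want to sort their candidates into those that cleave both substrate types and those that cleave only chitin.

A "chitin only" row arises whenever oligomer fragments are detected and acylated fragments are missing. That can reflect true specificity, but routine purification and an acidic reaction can produce the same pattern. Changing the detector does not correct the enzyme's treatment, so follow these steps before assigning categories.

1. Replace the kit's lysis solution with cold 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Proteins may be unstable near their pI, so reconsider this pH for less basic candidates.
2. Wash in the same buffer with 20 mM imidazole to remove weak binders. Release the protein in 1.5 settled bead volumes with 600 mM imidazole, readjusting this buffer to pH 7.5 because imidazole raises its pH.
3. Transfer each eluate at once into an equal volume of glycerol, a common stabiliser. Bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0. Check the expected 0.47 volumes on a larger blank, since tiny samples are hard to titrate.
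4. Measure concentration on a gel with BSA standards and proceed while the protein is fresh. Omit dialysis wherever the assay dilutes the imidazole strongly.
5. Fill wells with 100 µL of 25 mM potassium phosphate, pH 7.0, containing 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Add empty-vector wells to expose background cleavage, seal, and hold at 37 °C for 12 hours.
6. Stop with 100 µL n-butanol, which collects the acylated compounds. Dry the top layer, redissolve in minimal DMSO and confirm product masses after C18 separation.
7. Follow up blank wells with fresh enzyme at pH 5, 6 and 7, higher doses with matched imidazole, and additional Nod factors, because preferences differ among enzymes.

Keep steps 1, 3 and 5 together and always use fresh protein. Their separate contributions are unknown, and the combination has been validated for just one chitinase.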